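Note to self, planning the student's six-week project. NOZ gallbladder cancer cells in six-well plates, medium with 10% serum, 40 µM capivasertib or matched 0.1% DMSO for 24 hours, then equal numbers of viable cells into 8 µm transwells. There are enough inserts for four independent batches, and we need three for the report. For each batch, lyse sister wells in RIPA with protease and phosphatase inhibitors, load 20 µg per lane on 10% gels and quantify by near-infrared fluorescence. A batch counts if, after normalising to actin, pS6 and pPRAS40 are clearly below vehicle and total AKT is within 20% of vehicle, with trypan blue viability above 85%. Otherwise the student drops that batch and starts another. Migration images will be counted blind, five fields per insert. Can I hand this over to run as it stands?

With only one spare batch, we need to ask whether these rules could reject a good experiment, especially as the inserts are used before the blot is read.

The phosphorylation markers look sound. Capivasertib can raise AKT phosphorylation while inhibiting the kinase, but we avoid that confusion by reading downstream. PRAS40 is a direct substrate, and although S6 has other inputs, it will probably fall at 40 µM. That dose may hit other kinases, which limits our claim to an effect of the drug without making the protocol unworkable. Toxicity could masquerade as reduced migration, but the viability threshold and equal viable cell numbers reasonably address that. The solvent is matched and the counting is blind.

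Total AKT within 20% of vehicle is harder to defend. Capivasertib blocks activity, so successful treatment does not require the amount of protein to stay constant. Over 24 hours, feedback or altered protein synthesis and turnover could shift it, and we have no measurement showing that it holds steady in these cells. Even if it does, a 20% difference between single lanes normalised to actin is within ordinary blot variation. We could therefore discard healthy, clearly inhibited batches, and two such rejections would leave us short of three. If the shift were a real drug effect, repeating would not help, and we would be selecting the least typical batches.

I cannot say that total AKT will move, but I am confident that this rule adds risk without telling us whether the drug worked. We should hand the plan over once total AKT is changed to a recorded measurement, with batches accepted on pPRAS40, pS6 and viability. Have the student run one treatment and blot without inserts in the first week, so we know those criteria can be met before spending any.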